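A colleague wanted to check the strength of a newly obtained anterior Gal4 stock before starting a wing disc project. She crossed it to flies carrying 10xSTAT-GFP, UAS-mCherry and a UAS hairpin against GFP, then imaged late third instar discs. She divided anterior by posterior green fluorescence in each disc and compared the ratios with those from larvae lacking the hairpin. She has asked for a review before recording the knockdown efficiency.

Keep the posterior as the internal reference and finish the calculation as planned.

That reference would be misleading if the hairpin targeted stat92E or dome. JAK/STAT limits production of its own ligand, Unpaired, so those knockdowns turn the anterior into a stronger ligand source. Posterior signalling then climbs above normal and can even change cell fate. Such experiments call for baselines from separate discs, or for a truncated receptor that traps the ligand.

Her hairpin targets GFP. It removes the readout while leaving the receptor, the transcription factor and their control of upd intact. There is no reason for extra ligand to reach the posterior, and a comparison within each disc has the advantage of cancelling differences in mounting and illumination.

The routine procedure is sufficient:

1. Use larvae of the same stage raised at the same temperature, since Gal4 activity depends on temperature. Include only unsaturated images taken with common settings.

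2. Define the targeted territory with mCherry. Select hinge regions on either side by anatomy, with the green channel hidden, and use the same landmarks throughout.

3. Subtract background from each region's mean green intensity, then divide the anterior value by the posterior value.

4. Divide each hairpin disc's ratio by the average ratio of the discs without the hairpin. This allows for the reporter's naturally uneven pattern and gives the fraction of signal remaining.

5. Subtract that fraction from one to obtain the knockdown efficiency. Report the mean and spread across larvae, averaging the two discs if both came from one animal.

The record should describe the result as the efficiency of GFP depletion with this driver at this temperature. Other hairpins may perform differently, but her design answers the question she asked.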